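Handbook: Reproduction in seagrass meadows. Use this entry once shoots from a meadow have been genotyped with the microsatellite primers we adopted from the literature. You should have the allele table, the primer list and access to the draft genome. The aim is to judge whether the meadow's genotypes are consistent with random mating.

1. Locate every primer pair in the genome, because differently named markers may cover the same DNA.
2. Keep one reliable marker from each nested, overlapping or adjacent set. Such markers travel together, raising the association index r̄d even under random mating.
3. Reassign genotypes from the retained markers, then clone-correct. Removing duplicate shoots alone leaves the marker bias intact.
4. Test r̄d using poppr's `ia` with 999 permutations, which treat each column as independent.
5. Rerun with each set's alternative marker. Significance that requires both partners indicates redundancy.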